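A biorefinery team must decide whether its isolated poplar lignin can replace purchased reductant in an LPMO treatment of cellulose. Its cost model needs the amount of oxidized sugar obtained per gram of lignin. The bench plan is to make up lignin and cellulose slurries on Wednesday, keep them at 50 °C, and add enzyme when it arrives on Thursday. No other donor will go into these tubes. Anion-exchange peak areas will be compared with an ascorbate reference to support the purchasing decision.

The detail that matters is the warm, wet day that the only electron donor spends with cellulose before any enzyme is present. Its importance follows from how the signal arises.

Oxidized sugars form only after the LPMO has been reduced. Bulk lignin is poorly suited to reducing it directly, and small soluble phenolics appear to relay the electrons. The peak area therefore reflects the condition of the mixture as well as the mass of lignin.

One might expect soaking to build up those phenolics and help. Yet a day's warm hold can lower the yield with nothing removed, and whether the lignin or the cellulose changes is unresolved. Nor does the solid seem to replace its mediators readily, since soaked, washed lignin supports very little activity.

Write the held yield as R times the fresh yield. The apparent lignin cost per unit of product is then the fresh cost divided by R. If R is below one, the schedule makes lignin look more expensive than it need be. This leads to the following procedure.

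1. Weigh the lignin on Wednesday if convenient, but leave it dry and unwashed.
2. Once the enzyme is ready, combine buffer, 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose. Keep the time from wetting to enzyme brief and uniform.
3. Shake liquid and solids together for 24 hours at pH 5 and 50 °C, or as the enzyme requires.
4. Measure oxidized peaks against no-enzyme and no-donor blanks and a 1 mM ascorbate reference. Expect more product from ascorbate, and exclude its own peaks.
5. Run held replicates alongside, with equal time after enzyme addition, and calculate R = blank-corrected held area / blank-corrected fresh area.
6. Base the cost model on fresh assembly, permitting a hold only if R is near or above one.

The team needs its own R because the evidence is slight, the size of the penalty is unknown, and results across laboratories are mixed.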